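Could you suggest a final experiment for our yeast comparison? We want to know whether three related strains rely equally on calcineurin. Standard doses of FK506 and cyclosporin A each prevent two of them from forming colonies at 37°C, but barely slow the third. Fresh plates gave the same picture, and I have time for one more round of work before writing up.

Most people would first quantify the colonies and declare the third strain less reliant. Yet both drugs, despite using different binding proteins and stopping its relatives, may inhibit its calcineurin incompletely. Expect deletion to do more damage, although the evidence for this is sparse.

Make two independent catalytic subunit deletions per strain and compare them with their parents, without drugs, at 24°C and 37°C. Use both agar and triplicate shaken cultures followed for up to 96 hours. A mutant that keeps an advantage on plates may lose it in liquid.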